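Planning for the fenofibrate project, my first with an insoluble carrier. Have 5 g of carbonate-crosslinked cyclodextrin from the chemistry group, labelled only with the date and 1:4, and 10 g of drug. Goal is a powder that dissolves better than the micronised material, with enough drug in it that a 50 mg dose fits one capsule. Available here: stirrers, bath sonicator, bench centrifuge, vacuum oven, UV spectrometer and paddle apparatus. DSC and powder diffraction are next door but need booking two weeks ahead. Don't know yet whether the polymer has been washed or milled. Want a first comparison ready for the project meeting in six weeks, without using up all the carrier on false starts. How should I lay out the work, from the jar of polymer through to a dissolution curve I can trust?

Book DSC and diffraction now for week three, and ask the chemists about washing and whether 1:4 means cyclodextrin to crosslinker. In week one, grind, sieve and wash the polymer with water, then ethanol, until the washings show negligible UV absorbance, since residual phenol would distort your assay. Vacuum dry it and reserve half.

In week two, load 300 mg portions at 10, 20 and 30% drug by stirring with fenofibrate in a little acetone, evaporating, and vacuum drying below 40 °C, as it melts near 80 °C. Also stir 200 mg in 40 mL of 10 mg/mL fenofibrate in absolute ethanol for 48 hours, then filter and dry the solid. Ethanol weakens cavity binding but dissolves far more drug than water, so it can load these networks well, while filtering removes the excess. Uptake varies by drug and may fall short, as you need about 20% of total powder mass to fit a size 0 capsule. Measure content by ethanol extraction near 287 nm.

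In week three, choose the highest loading without drug crystals, comparing against physical mixtures. If nothing reaches 20% without crystallising, try adding PVP or accept two capsules.

Make 2 g in week four, then test 50 mg doses in triplicate against micronised drug and a physical mixture. Start with 900 mL of 25 mM sodium lauryl sulfate, 37 °C and 75 rpm, sampling from 5 to 120 minutes. Check filter recovery and a polymer blank, and reduce the surfactant if everything dissolves immediately. Try the medium on micronised drug first, since that costs no carrier.

Keep weeks five and six for repeats and a second diffraction slot, because amorphous fenofibrate recrystallises readily.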